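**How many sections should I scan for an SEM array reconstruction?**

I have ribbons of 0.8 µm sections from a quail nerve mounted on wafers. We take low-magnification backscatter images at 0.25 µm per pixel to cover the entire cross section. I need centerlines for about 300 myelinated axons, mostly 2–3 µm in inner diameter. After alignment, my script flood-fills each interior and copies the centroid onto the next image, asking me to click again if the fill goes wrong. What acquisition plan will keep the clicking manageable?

**Best answer**

The customary shortcut is to scan every second or third section, on the reasoning that fewer images need fewer clicks. That only works if failures per step rise more slowly than the image count falls. For interiors under about 4 µm, expect the reverse. Your targets are about ten pixels wide, and a small bend, shape change or registration error can drop the copied centroid onto the sheath. Using electrons does not change that, and estimating drift from tilt misses these irregularities.

Plan to scan and trace every section. As a rough guide, alternate sections cost a third more corrections overall, and every third section costs closer to half more.

1. Confirm inner sizes on one image using d = 2√(area/π).
2. Keep about ten pixels across an axon, increasing magnification a little if many are near 2 µm. Preserve grayscale, since binarizing can create holes in sheaths.
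3. Before leaving anything out, scan a short unbroken ribbon. Trace it at 0.8, 1.6 and 2.4 µm with the same axons, keeping the smallest in their real proportion.
4. Add up the interruptions over that same length for each spacing. Forecast the job as 300 × images × interruptions per axon per image at that spacing. If you only have a 0.8 µm total, multiply it by about 1.35 for alternate sections or 1.45 for every third.
5. Run the chosen series, placing circles manually in interiors too small to fill.
6. Inspect centerlines for jumps or excursions between sheaths. Review area changes as percentages of each axon's mean, allowing more fluctuation in small ones.

Those multipliers have limited support, from light microscopy, so trust your own pilot over them. They also describe interruptions rather than hours. If beam time is expensive, 1.6 µm may be an acceptable compromise, provided you budget for extra clicking.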